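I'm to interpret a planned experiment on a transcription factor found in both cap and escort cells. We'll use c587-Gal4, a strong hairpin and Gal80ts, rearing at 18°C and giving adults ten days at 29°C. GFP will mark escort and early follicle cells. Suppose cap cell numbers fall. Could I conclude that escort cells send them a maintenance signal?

That story needs cap cells to be untouched, and my only evidence would be a marker they don't show. A marker that needs more than the event itself will overlook some events. I remember that kidney cells on chips can die without releasing extra injury marker, possibly because the compound also hinders shedding.

For me, the additional step is building up visible GFP. Silencing probably takes less Gal4 than that. I could invent a signal between cells when cap cells simply need their own transcription factor.

Without Gal80ts, c587 RNAi does reduce cap cell protein, even after 18°C rearing. Gal80ts should limit any larval contribution, but it won't block weak adult activity once the flies are warm. Whether that activity exists is unproven, so I must look.

I'll stain for the factor before the shift and during the ten days, identifying cap cells by PZ1444 and position and comparing them with control cap cells. If they're depleted, I'll attribute the phenotype to all depleted cells together. Separating their contributions would then require another driver or cell-specific rescue, checked by staining too.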